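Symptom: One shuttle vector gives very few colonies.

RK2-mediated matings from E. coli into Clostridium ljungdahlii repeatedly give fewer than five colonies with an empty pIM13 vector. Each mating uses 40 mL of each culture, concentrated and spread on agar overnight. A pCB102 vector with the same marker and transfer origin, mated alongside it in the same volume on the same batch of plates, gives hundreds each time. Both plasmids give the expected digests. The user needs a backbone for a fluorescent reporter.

Most people would first switch to the backbone that works, and that is the right action here.

Excess water deserves attention when yields are low or erratic across plasmids, particularly with fresh agar, large mating volumes or bagged plates. Those cases call for many cells in about 100 µL, left to dry completely on agar dried for days. Here, however, the pCB102 vector transfers well every time under the same conditions. The plates and cell numbers are therefore adequate, and further drying would not address the difference between the vectors. Replicon choice can change recovery in this species by roughly two orders of magnitude.

Clone the reporter into the pCB102 backbone and repeat the established mating, with the empty vector as a positive control. Scrape the cells into 2–3 mL of medium and embed them in selective medium with 1.5% low-melting agarose at about 37 °C. Allow three to seven days for colonies. Confirm that the construct arrived intact by recovering it into E. coli and digesting it.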